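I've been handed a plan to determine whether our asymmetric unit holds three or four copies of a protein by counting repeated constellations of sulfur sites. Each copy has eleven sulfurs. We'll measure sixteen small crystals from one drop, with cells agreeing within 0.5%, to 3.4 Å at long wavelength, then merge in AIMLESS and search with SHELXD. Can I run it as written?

Most people would ask about non-isomorphism, but cells this close give little reason for alarm. The weak point is that I'm counting things detectable only through a very small difference in combined data. Residual errors in the combining can mask that difference, and whatever is masked goes uncounted.

Here I need Friedel differences of about 1% to reveal 33 or 44 sites. After AIMLESS, a search like this can find almost none, probably because scaling errors cover the signal. I might undercount the copies from a fragmentary solution, or declare the crystals inadequate.

So the merge has to change, because that alone can separate a few sites from most of them. I'll give all sixteen consistently indexed, unmerged sets to phenix.scale_and_merge, with mates separate, to get local scaling and anomalous weighting. I'll cut the data where d″/σ falls to about 1.3–1.4, run up to 10,000 trials, and count copies only from a distinct high-scoring solution confirmed by density modification.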